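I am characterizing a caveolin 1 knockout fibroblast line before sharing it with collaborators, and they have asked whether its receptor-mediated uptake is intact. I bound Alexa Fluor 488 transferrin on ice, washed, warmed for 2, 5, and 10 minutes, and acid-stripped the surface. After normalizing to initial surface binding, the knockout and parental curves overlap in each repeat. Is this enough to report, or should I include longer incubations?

Your time course is appropriate. Hours of loading are needed when testing glycosphingolipid sorting in cells without caveolae, because that defect emerges under sustained lipid excess. Your cargo is transferrin, which enters through clathrin-coated pits within minutes. Longer incubations would mainly mix recycling into the measurement.

Plot internalized signal divided by initial surface signal, compare the early slopes with confidence intervals, and report no detectable difference in transferrin uptake. Findings on trafficking in caveolin knockouts differ among labs, so have your collaborators check this under their own culture conditions.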